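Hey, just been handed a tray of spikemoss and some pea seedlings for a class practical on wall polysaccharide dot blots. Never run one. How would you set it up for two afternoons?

I'd extract and spot on the first afternoon, then probe on the second. Prepare the walls yourself beforehand by grinding each plant, washing in 70% ethanol until pale, rinsing in acetone and drying.

On day one, have each pair shake 10 mg of each powder in 0.5 ml of 50 mM CDTA, pH 7.5, for 45 minutes to release calcium-bound pectins. Spin, save the liquid, and repeat on the pellet with 4 M NaOH for hemicelluloses and more tightly held pectins, wearing goggles and gloves. It's very corrosive, so dispense it yourself. Neutralise that extract on ice with acetic acid. Spot 1 µl of each, neat, 1:5 and 1:25, onto pencil-marked nitrocellulose, one strip per antibody, and store dry.

On day two, block for 30 minutes in 5% milk in PBS. Give an hour in primary at 1:10, then an hour in anti-rat alkaline phosphatase at the supplier's dilution, with three five-minute washes after each. Develop in BCIP/NBT for five to fifteen minutes and stop in water.

LM19 for pectin, LM25 for xyloglucan and LM21 for mannan make a good panel. Expect strong pectin and xyloglucan in pea, and probably more mannan in spikemoss. Keep both extracts on every strip, since CDTA releases pea pectin readily, while the spikemoss pectin signal will probably be mainly in NaOH. Use citrus pectin, tamarind xyloglucan and locust bean gum as positive controls, and include a strip without primary.

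Run it once the week before and keep spare spotted strips, so anyone whose extraction fails still has something to probe.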